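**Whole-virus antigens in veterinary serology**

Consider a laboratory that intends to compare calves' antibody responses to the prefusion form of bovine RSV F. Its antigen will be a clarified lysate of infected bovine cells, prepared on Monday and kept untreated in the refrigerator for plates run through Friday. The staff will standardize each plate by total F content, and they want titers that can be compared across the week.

Equal amounts of F need not contain equal amounts of prefusion F. Crude preparations of related viruses can lose nearly all of that form within three refrigerated days, even with no chemical treatment. If the bovine antigen behaved similarly, calves tested on Friday would seem to have weaker responses than those tested on Monday.

The antigen should therefore be tested first. Use a sandwich ELISA with one prefusion-specific detector and one for total F, both reactive with the bovine protein and unblocked by the capture antibody. Titrate beside a stabilized prefusion standard. For each detector, multiply the standard concentration at a chosen linear-range absorbance by the sample dilution factor giving that absorbance. Divide the prefusion value by the total, at harvest and on days one, three and four.

A poor initial ratio calls for a revised harvest, without sonication. A stable, high ratio permits the original schedule. With a declining ratio, the first remedy to try for stored antigen is formaldehyde, titrated around 0.05% at 25 °C for 24 hours and judged by the same assay. Otherwise, run all the sera on harvest day.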